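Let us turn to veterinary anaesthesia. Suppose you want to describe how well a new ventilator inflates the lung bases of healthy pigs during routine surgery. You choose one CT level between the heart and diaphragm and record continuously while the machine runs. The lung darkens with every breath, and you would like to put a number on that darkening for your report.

These pictures arise as lung slides through a stationary plane. Inspiration brings in tissue from nearer the hila, which in pigs is denser by around 3 HU per millimetre. Your darkening therefore probably understates what the original tissue did, and you should label it conservative.

To estimate the hidden part, multiply the gradient across neighbouring slices by the caudal travel from registered volume scans. Subtract that product from your inspiration-minus-expiration difference. This adjustment lacks direct validation, and laboratories disagree, so confirm the slope by imaging three adjacent slices together during ventilation.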